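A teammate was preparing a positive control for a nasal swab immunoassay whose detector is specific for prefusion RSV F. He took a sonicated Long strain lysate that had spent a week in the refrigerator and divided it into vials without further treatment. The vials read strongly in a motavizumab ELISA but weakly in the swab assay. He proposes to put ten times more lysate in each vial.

Adding lysate probably just adds refolded F, which motavizumab still detects. Sonication and a few refrigerated days can leave untreated A2 with almost no prefusion F. Long may differ, so he should compare fresh and aged material by the AM22-to-motavizumab ratio, calibrated on stabilized prefusion protein. Fixation cannot rescue refolded F. He needs a new harvest, timed by that ratio from about 60 hours, scraped and clarified cold without sonication. He should fix it immediately for 12–24 hours at room temperature, testing formaldehyde around 0.05% and choosing the middle of the range that retains both signals.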